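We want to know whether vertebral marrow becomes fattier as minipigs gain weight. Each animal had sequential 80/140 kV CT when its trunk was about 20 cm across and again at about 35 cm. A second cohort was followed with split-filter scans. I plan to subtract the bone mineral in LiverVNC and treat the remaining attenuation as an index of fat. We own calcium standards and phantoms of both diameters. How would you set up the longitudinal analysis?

The usual approach is to enter one calcium ratio and keep the defaults, but that lets growth masquerade as marrow change. LiverVNC adjusts the ratio for size as though it belonged to iodine, which overshoots for calcium.

In your large pigs, sequential scans would miss around a fifth of the mineral. The leftover calcium brightens the marrow and could hide a real gain in fat, since baseline scans are barely affected. Split-filter values could hit either end of the HU scale.

Establish the size trend separately for each cohort, because the ratio can increase with diameter at sequential 80/140 kV and decrease with a split filter. Scan your standards in both phantoms and take the slope of low-energy against high-energy HU.

Switch off the iodine beam-hardening correction and use the slope matching each visit's size and acquisition, with basis materials suited to marrow. Before comparing visits, confirm that the subtracted standards match a calcium-free one. This guidance rests on limited phantom evidence, so check the fat index independently, for example with MRI.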